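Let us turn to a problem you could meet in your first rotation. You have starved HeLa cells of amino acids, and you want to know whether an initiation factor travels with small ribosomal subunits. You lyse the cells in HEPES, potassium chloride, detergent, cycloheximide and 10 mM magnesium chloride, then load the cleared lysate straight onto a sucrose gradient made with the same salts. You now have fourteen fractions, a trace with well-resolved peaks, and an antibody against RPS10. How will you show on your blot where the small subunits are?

Use the RPS10 antibody, and line up its bands with the absorbance trace. You should find signal at the 40S peak, at the 80S peak and through whatever polysomes remain, since all of these contain small subunits. Probe the same fourteen fractions for your factor, include an input lane, and see whether it peaks at 40S.

When would I give you a different answer? I would if you had split the ribosomes with something like 30 mM EDTA. Taking magnesium away loosens the folding of rRNA, and in human lysate RPS10 then appears to come off almost entirely. It stays near the top of the tube, and you have to find the subunit by its 18S rRNA.

But look at what went into this experiment. There was magnesium at lysis and magnesium in the sucrose, and nothing was added to chelate it. Under those conditions RPS10 stays on the particle, so read the blot in the ordinary way. A factor that peaks with RPS10 in the 40S fractions is cosedimenting with small subunits.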